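Surplus base pairs can appear when an RNA-folding model trained on pairs of diverged sequences receives two identical ones. The model probably treats evolutionary conservation as evidence of pairing, and identical inputs look conserved throughout. A clue that is reliable in one population can mislead in another with a different baseline.

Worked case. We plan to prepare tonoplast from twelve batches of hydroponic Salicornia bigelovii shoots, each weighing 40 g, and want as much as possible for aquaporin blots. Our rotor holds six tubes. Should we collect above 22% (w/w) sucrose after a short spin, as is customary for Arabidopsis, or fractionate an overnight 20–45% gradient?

The short method recognizes its target by a clue learned elsewhere, and so will place it wherever it lay in the original material. Buoyancy stands for tonoplast as conservation stood for pairing, with Arabidopsis as the training example. Here the cost is omission: heavier tonoplast would be thrown away in every batch.

Begin with the overnight gradient. Tonoplast is not invariably the most buoyant membrane, and in this tissue most lies at an estimated 1.11–1.13 g/mL, or 26–31% sucrose. Centrifuge at 100,000 × g for about 14 hours at 4°C, divide the gradient into twelve fractions, and examine each by refractometry and V-ATPase immunoblot. For the remaining batches, keep the buffer unchanged and collect between two steps that enclose the peak.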